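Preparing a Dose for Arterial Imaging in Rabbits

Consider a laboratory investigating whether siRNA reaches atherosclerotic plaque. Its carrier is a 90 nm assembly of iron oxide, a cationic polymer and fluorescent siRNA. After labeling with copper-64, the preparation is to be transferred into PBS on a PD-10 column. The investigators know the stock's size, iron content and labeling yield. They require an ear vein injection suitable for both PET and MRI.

The signal in such images comes from wherever the particles settle, whether through biological uptake or mechanical trapping. Complexes bound by charge can form micron-scale aggregates during desalting, possibly because they contact resin while PBS weakens their mutual repulsion. Injecting the eluate directly therefore risks a lung signal caused by clumps caught in capillaries. The remedy is to filter after the column and base the dose on the filtrate.

1. Condition the column with about 25 mL of PBS, apply the reaction, and collect PBS fractions of about 0.2 mL.
2. Combine about 1 mL from the fractions richest in both fluorescence and radioactivity.
3. Pass this through a sterile 0.22 µm PVDF syringe filter. Expect to keep roughly four fifths.
4. Determine the filtrate's activity per milliliter, and read its concentration from a calibration curve of the same particles. It may be some twenty times more dilute than the stock.
5. Apply the formula volume = dose per kilogram × body mass ÷ filtrate concentration. Verify that the volume is allowed and contains sufficient activity and iron.
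6. Assess radiochemical purity by thin-layer chromatography, which gives no information on size.

Practice the sequence beforehand with stable copper, sizing the material by dynamic light scattering after labeling, desalting and filtration. The final sample should contain one population with a polydispersity index under about 0.3. On an agarose gel, it should release free siRNA only when heparin is added.

The procedure fails if the main population is nearly as large as the pores. Since excess chelator can enlarge particles to around 200 nm, use the least that gives efficient labeling.

Experience is limited to one particle platform, and the benefit to organ distribution is inferred from improved size. Recovery and cargo retention must be established for each formulation.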